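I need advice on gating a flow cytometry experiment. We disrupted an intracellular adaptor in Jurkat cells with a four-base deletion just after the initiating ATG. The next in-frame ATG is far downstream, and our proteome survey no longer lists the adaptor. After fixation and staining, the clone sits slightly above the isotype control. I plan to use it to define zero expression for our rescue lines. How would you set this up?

Establish zero with an independent whole-gene deletion, checking its locus and confirming loss of the mRNA. Your clone may still translate the adaptor despite the distant ATG and missing peptides. Allow for up to about a tenth of normal, a rough guide drawn from only one protein.

Fix, stain and run deletion, clone and parental cells together. Using on-scale mean fluorescence, divide clone minus deletion by parental minus deletion to estimate what remains. Treat the small shift as possibly real unless clone and deletion coincide across replicates.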